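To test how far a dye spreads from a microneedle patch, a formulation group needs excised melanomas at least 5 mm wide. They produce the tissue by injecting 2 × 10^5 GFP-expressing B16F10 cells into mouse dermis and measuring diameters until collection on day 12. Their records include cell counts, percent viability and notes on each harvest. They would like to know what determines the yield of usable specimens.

Each diameter arises from cells that survive injection, establish, and multiply. In a simple model, volume is proportional to N × v × f × exp(rt), where N is cells injected, v is viability, f is the fraction establishing, r is growth rate, and t is time. Diameter follows the cube root of this quantity.

Counting with trypan blue fixes N × v but leaves f and r unknown. Crowding probably lowers one or both, as B16F10 cells become dark and dendritic. Since r sits in the exponent, modest slowing can outweigh a few points of viability.

The group must therefore control culture history:

1. Hold every passage below 80% confluence.
2. Use gray-to-white pellets with viability of 95% or higher.
3. Replace blackened cultures with newly thawed cells, however high v is.
4. Confirm that over 90% of injections give tumors above 2 mm by day 4.

Color is only a proxy, with thin support across sublines. Before rejecting GFP batches by it, compare them with sparsely grown cells and relate shade to diameter.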